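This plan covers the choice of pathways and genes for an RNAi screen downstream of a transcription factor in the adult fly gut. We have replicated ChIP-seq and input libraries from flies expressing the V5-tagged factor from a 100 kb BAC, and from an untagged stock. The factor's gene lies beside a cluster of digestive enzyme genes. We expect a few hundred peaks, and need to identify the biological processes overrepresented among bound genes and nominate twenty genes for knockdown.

The usual first move would be to assign all control-filtered peaks to their nearest genes and run Gene Ontology enrichment. Here that could make digestion look important merely because the enzyme cluster travels on the BAC. Transgene reads map to the clone's native position, and a c-fold rise in dosage leaves c × (ChIP − input) after subtraction. The untagged stock lacks this inflation, while all tagged replicates share it. With few peaks overall, the interval might account for a quarter or so of the list. We will therefore settle its status before naming any genes.

1. Obtain the clone's complete coordinates in our assembly, using its end sequences or the plateau in tagged versus untagged input if necessary.
2. Call peaks and apply the controls, preferably by comparing ChIP/input ratios between the stocks.
3. Count calls in the interval. Compare this with N × L/G, for N total peaks, clone length L and mappable genome size G. Because true sites cluster, also count calls in flanks of length L.
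4. Set aside every call in the interval, whatever its significance or reproducibility. This step does most to protect the screen.
5. Derive the motif from the other peaks.
6. Restore a peak only on independent grounds, such as a strong motif close to a distinct summit. Discount matches if random, equally sized windows in the interval often contain them. Unsupported peaks stay unresolved, even at the factor's own gene.
7. Confirm that no pile-up follows the clone's boundaries and that the excluded calls are comparatively motif-poor.
8. Now assign genes, test enrichment and choose the twenty candidates. Report the interval with its excluded and restored peaks.

Support for this precaution is thin: neither the dosage explanation nor the benefit of ratios has been tested, and real sites lacking motifs may be lost. If the interval's density and motif frequency prove ordinary before filtering, we may simply flag its genes.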